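When does a trusted marker stop being trustworthy? A genetic label for touch-sensing Merkel cells serves well in mouse skin. In the mouth it can tag mainly other cells, whose reactions to pressure are then mistaken for those of Merkel cells.

A gene-based test for Listeria serotypes works for most common strains. Among unfamiliar ones, shuffled marker genes can put different serotypes into one category, inflating it. Both markers have been taken beyond their validation.

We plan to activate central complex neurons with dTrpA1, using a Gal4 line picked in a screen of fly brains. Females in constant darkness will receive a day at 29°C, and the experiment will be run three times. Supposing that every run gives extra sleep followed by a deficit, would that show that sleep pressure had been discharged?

Here too, a marker decides what is included, and whatever else carries it will be included every time. The unscreened ventral nerve cord corresponds to the new tissue or strain. Its neurons could make brain-induced sleep appear to cause a rebound in all three runs.

It would not show discharge. The two phases can need different cells, and for one driver the deficit probably comes from the cord. Repeat with and without tsh-Gal80, keeping sex and lighting unchanged and including parental controls. Check that cord expression is gone and the brain target intact, then assess each phase. If equally strong induction now leaves no deficit, attribute the deficit to tsh-expressing cells, and don't call it homeostasis.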